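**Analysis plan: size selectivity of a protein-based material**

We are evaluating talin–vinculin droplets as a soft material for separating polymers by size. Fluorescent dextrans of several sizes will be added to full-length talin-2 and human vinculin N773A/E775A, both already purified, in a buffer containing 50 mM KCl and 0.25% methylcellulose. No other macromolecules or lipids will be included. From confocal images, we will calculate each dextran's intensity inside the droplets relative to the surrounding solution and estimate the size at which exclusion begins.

The listed vinculin has no tail substitutions, although it is the only component that could open talin. N773A/E775A loosens one of two head–tail contacts, and the other keeps the protein too closed to condense talin-2. We would therefore expect essentially no material to measure.

We will first add K944Q, R945Q and K1061Q to the existing full-length construct, releasing the second contact. Trimming vinculin to D1 would not help, since that fragment does not produce droplets.

Next, we will titrate the new protein with dimeric talin-2, initially at 1 to 6 µM each, holding final salt constant. We will choose a working concentration from total droplet volume after one hour at room temperature. A version also carrying A50I should stay clear, confirming dependence on talin binding.

Only then will we calculate background-subtracted partition ratios in droplets of equal age. Dextran can itself act as a crowder, and the two-contact requirement may shift with conditions. We will therefore use tracer amounts and compare droplet volume with and without dextran.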